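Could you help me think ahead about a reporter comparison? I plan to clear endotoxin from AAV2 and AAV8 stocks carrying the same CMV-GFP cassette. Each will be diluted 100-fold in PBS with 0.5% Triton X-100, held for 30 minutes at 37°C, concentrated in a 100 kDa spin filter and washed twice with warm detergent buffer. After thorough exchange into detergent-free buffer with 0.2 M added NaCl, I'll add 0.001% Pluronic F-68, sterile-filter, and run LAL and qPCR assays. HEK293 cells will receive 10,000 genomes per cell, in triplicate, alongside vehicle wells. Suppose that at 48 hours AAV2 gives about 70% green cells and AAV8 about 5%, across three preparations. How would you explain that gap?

The first thing to weigh is how each capsid gets into these cells. AAV2 binds heparan sulfate proteoglycans, which HEK293 cells display abundantly, so it attaches and transduces efficiently. AAV8 lacks that attachment route and performs poorly in most cultured lines, despite its potency in mouse liver. If infections are roughly independent, 70% and 5% green correspond to about 1.2 and 0.05 productive events per cell. That is a difference of roughly 20- to 25-fold, which is ordinary for this pair.

Could the cleanup have selectively harmed AAV8? It would have to inactivate about 95% of the particles while leaving their genomes countable, because simple losses on the filters are corrected by titrating afterwards. Both capsids are non-enveloped and tolerate nonionic detergent at 37°C well, so this is unlikely. Aggregation is more of a concern for AAV2, which would narrow the gap, and your added salt and Pluronic help limit it.

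Residual Triton also deserves a thought, since its micelles are close to the filter's cutoff and can be retained. However, both stocks get the same thorough exchange and further dilution into medium. Enough carryover to cause this gap should show up as rounded or detached cells, and would have to affect only AAV8 in all three preparations. Healthy monolayers would make that explanation remote.

I would attribute the gap to serotype tropism: AAV2 transduces HEK293 cells much more efficiently than AAV8, chiefly through better attachment and uptake, with trafficking and uncoating possibly contributing. Your numbers are what I would expect from functional stocks at 10,000 genomes per cell, and they don't suggest that the cleanup failed or predict the ranking in vivo. If you need more green cells with AAV8, try roughly 100,000 genomes per cell or more.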